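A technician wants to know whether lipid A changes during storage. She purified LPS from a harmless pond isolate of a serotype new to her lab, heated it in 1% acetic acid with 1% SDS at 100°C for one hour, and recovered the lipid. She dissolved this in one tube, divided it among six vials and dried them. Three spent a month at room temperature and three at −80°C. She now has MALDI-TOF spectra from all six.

Compare the two sets of spectra directly, and keep the hydrolysis as it was. The reason follows from how each peak arises.

Let n be the amount of one lipid A form in the LPS, f the fraction released by acid, s the fraction surviving storage, and r its instrument response. Intact LPS is barely detected, so the signal is approximately:

I = n × f × s × r

For two samples measured alike, r cancels:

I₁/I₂ = (n₁/n₂) × (f₁/f₂) × (s₁/s₂)

When samples come from different strains, f need not cancel, because one strain can resist conditions that cleave its relatives. Such a comparison calls for a gel to check cleavage, gradually stronger treatment if the ladder persists, and a second hydrolysis method to confirm any escalated result.

These vials, however, were filled from one solution after hydrolysis. They share both n and f, which leaves:

I₁/I₂ = s₁/s₂

Poor release therefore cannot create a difference between them. Since absolute MALDI signals vary between spots, normalize to a common peak and judge the relative changes against the scatter among replicate vials.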